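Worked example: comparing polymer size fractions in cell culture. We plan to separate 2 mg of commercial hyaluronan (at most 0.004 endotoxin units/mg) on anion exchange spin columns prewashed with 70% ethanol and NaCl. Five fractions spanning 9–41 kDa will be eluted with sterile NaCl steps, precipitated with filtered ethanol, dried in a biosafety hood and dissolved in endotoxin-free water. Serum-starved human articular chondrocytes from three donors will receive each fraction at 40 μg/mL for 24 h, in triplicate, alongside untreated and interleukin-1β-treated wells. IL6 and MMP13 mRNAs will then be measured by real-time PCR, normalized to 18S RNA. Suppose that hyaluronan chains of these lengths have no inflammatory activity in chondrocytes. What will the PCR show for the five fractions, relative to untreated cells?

Let's imagine that the fractions raise IL6 and MMP13 while the untreated and interleukin-1β wells look perfect. Working backwards, we need something that entered only with the fractions, since neither control passed through a column. Endotoxin is the obvious candidate.

We dose 0.04 mg/mL of material containing at most 0.004 EU/mg, which gives 0.00016 EU/mL, or roughly 0.02 pg/mL. The entire 2 mg holds at most 0.008 EU, roughly a picogram. Chondrocytes generally need something approaching nanograms per millilitre for a strong response, so even putting all of it in one well would leave us far short. Handling would have to add thousands of times the expected dose. Sterile does not mean endotoxin-free, but with washed columns, clean solutions and endotoxin-free water, that would take a substantial contamination accident. We could check a surprising positive with an endotoxin assay and a blank column eluate.

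What about salt or ethanol, which those controls also miss? Most NaCl stays in the supernatant during precipitation, and ethanol evaporates on drying. Even if a pellet carried ten times its hyaluronan mass in salt, we would add only about 7 mM NaCl to medium that already contains over 100 mM. That is unlikely to shift these transcripts appreciably.

So we expect all five fractions to give IL6 and MMP13 levels of about onefold relative to untreated cells, within ordinary well and donor scatter, with no trend across 9–41 kDa. Interleukin-1β should clearly induce both.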